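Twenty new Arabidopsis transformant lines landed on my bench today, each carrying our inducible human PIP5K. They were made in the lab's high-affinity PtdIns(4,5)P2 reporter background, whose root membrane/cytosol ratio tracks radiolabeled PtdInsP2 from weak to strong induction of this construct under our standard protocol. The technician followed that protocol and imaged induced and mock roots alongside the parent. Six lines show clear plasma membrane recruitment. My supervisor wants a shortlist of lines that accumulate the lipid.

The question I need to settle is whether an unmoved sensor means a poor line. With PH(PLC)-CITRINE in roots, it need not. That probe can sit in the cytosol while an induced kinase produces a great deal of PtdIns(4,5)P2, and then only measuring lipids in every line gives a safe shortlist. Higher affinity alone would not reassure me, and neither would a response to salt.

Our reporter, though, follows measured lipid with this construct, in this tissue, under the protocol the technician used. That is the validation a sensor needs, so I can go ahead with the imaging screen.

I will measure background-subtracted plasma membrane and cytosolic intensities in the same root zone, avoiding saturated pixels. For each line, I will average the membrane/cytosol ratio by root and divide the induced mean by the mock mean. Lines go on the shortlist if their mock values resemble the parent's and their increase reproducibly exceeds its response.

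I expect the six clear recruiters to qualify. There is no need to radiolabel all twenty before handing over the list.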